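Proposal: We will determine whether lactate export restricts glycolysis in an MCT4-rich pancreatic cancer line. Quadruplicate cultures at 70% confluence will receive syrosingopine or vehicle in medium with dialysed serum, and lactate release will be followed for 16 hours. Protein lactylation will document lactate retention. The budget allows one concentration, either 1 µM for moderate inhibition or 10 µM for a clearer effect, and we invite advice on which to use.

Review: This design attributes any slowing to the one step being targeted. Pushing an intervention harder can also disturb the conditions under which the whole pathway works, and a sensitive pathway will then slow for a different reason.

The condition at risk here is intracellular pH. Syrosingopine at 10 µM can acidify such cells, and a fall of 0.1 unit from 7.2 costs about a fifth of glycolytic flux. The transport block itself may achieve little, because retained lactate drives faster efflux through the remaining carriers. The higher dose could thus give more lactylation and less output, apparently proving export limitation when acidity may be responsible. It may also buy little extra inhibition, perhaps 70% against 50%, though this depends on the line.

I recommend 1 µM, provided that calibrated cSNARF1 shows intracellular pH to be unchanged. Buffer the medium strongly and record its pH, since external acidification reaches the cytoplasm too. Compensation is not seen in every laboratory or line, so it must be tested here.

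Please also measure permeability, using the initial pH rise on withdrawing a five-minute, 30 mM lactate load in the presence of drug, corrected for buffering capacity and driving force. Repeat this after treatment in case another isoform has been induced. Report the post-lag output slope against measured permeability, and reserve the term "export-limited" for a proportional decline at constant intracellular pH.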